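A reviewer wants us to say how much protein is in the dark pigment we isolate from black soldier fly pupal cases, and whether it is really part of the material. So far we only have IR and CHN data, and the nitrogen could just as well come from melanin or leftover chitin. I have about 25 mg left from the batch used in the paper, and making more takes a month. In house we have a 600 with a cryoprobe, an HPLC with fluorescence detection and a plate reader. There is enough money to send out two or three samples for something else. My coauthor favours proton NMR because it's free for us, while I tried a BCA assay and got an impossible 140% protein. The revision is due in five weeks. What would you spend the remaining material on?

I'd spend it on amino acid analysis after acid hydrolysis, sent out now. Proton NMR sees only what dissolves, and melanin both reduces copper and absorbs light in the BCA assay, explaining your 140%.

- Send two portions of about 3 mg as isolated, for duplicate protein estimates.
- Extract about 8 mg with hot 2% SDS plus a reducing agent, wash thoroughly, dry and reweigh. Send 3 mg as your third sample.
- Keep the remaining 11 mg for repeats.

Ask for standard hydrolysis (6 M HCl, 110 °C, 24 hours), with glucosamine resolved from the amino acids, and confirm quantities and turnaround first. Sum the anhydrous residue masses, noting that tryptophan and some cysteine are lost. Glucosamine flags chitin, though these conditions underestimate it.

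Protein that survives extraction can be called tightly bound or entrapped. That doesn't prove a covalent link to melanin, particularly as cuticle proteins are themselves crosslinked. Subtracting amino acid and glucosamine nitrogen from your CHN total gives a rough upper limit for pigment nitrogen.

If your coauthor still wants NMR, spare 1 mg. Loosely associated compounds can mimic pigment signals in a first DMSO extract of neuromelanin, and your pigment may behave similarly. Before assigning peaks, re-extract the pellet two or three times and run DOSY, distrusting any that wash out or diffuse like small molecules.

If nobody can deliver the amino acid analysis within three weeks, hydrolyse in house and use OPA and FMOC derivatisation on your fluorescence HPLC, with norvaline as internal standard and BSA as a recovery control.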